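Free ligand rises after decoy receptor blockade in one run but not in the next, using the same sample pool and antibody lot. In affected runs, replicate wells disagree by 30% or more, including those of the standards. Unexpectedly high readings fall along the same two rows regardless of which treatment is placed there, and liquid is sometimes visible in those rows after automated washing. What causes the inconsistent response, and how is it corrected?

The likeliest cause is incomplete aspiration by the plate washer, probably from two partly blocked or misaligned pins. Leftover liquid retains enzyme conjugate and inflates the signal, creating or hiding a blockade response depending on which samples occupy those rows. The scattered standards confirm that the problem lies in the assay.

Check the washer in this order:

- Wash a spare plate with dyed buffer and inspect the residual liquid. Repeat with the plate rotated 180 degrees to confirm that the fault follows the washer.
- Clear the affected pins with the manufacturer's stylet, flush with warm deionized water, and confirm even dispensing.
- If liquid remains, check manifold alignment, aspiration height, seals and vacuum, and arrange service if needed.

Then run a plate with one mid-range standard throughout and blanks in every row, using four or five washes of 300 µl. Look for CVs below 10% and no row pattern. Until it passes, wash by hand and tap the plate firmly on clean towels.

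Repeat the affected runs in full, since their standard curves are unreliable, and spread blocked and control replicates across rows. Only those clean runs can tell you whether blockade raises free ligand. Flushing the washer with water after each day's use helps stop salt from blocking it again.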